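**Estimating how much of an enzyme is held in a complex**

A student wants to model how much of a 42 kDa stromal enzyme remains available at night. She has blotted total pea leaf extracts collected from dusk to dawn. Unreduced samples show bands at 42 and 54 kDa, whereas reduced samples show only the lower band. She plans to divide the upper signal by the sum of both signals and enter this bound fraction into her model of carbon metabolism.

The ratio upper/(upper + lower) is meaningful only if both signals come from the enzyme. Here the upper band lies on the Rubisco large subunit (RbcL), whose nonspecific signal can increase when reductant is omitted. Disappearance on reduction is thus compatible with background, and the model could end up describing a bound pool that does not exist.

Establish identity before calculating. Overlay the antibody image on a total protein stain, and provisionally exclude any band sharing the position and shape of RbcL. Then test unreduced extract from a null mutant, in which persistence marks the signal as off-target. Where no mutant exists, deplete Rubisco or probe unreduced lanes with preimmune serum, an unrelated antibody and secondary antibody alone. These checks matter because the effect is sparsely documented, may vary among antibodies and could conceal a real complex.

Until the band is shown to contain the enzyme, report it as possible RbcL background and assign no bound fraction. Measure total enzyme on reducing gels. Any later estimate for living leaves also requires acid extraction and thiol alkylation.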